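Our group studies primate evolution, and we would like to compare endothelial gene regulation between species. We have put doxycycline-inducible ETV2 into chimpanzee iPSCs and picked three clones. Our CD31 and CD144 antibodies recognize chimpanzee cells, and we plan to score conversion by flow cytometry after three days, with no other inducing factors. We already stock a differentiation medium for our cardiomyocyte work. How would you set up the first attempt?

Start from the conditions that suit human cells, treating their transfer to chimpanzee as untested. Your most important choice is plain, insulin-free DMEM/F12. Cardiac media may contain insulin, for example in standard B-27, and insulin reduces conversion purity. Advanced DMEM/F12 also contains it. In human cultures, expect that base to give around a third double-positive cells and mTeSR around four fifths, against more than 95% for dense cultures in plain medium. The wrong bottle could thus look like a species difference.

Plate each clone on Matrigel at 1, 2 and 3 million cells per well of a six-well plate, in mTeSR with 10 µM Y-27632. A day later, when the sheet is almost closed, wash and apply plain DMEM/F12 with 1 µg/mL doxycycline. Change it daily, and collect with Accutase at 72 hours.

Count viable cells alongside the staining, because you should expect a net loss. Repeat this three times independently, including a human ETV2 line and an mTeSR induction well, to see whether the medium ranking holds in your species.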